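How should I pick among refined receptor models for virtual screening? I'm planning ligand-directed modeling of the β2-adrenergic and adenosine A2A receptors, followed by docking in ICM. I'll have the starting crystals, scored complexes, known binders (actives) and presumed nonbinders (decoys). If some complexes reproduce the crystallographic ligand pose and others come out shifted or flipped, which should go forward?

Take both kinds forward. With these receptors and this workflow, some models that reproduce the pose screen worse than the starting crystal, while some that don't screen better. In β2, even a flipped ligand with similar contacts can give the winning model. Other unusual poses screen almost randomly, so you have to measure performance. Refinement fits a pocket to one ligand, whereas screening asks it to rank many.

For each receptor, do the following.

1. Normalize the docking and protein-quality scores, give them equal weight, and keep the best 25 complexes.
2. Write down each complex's hydrophobic, aromatic, ionic and hydrogen-bond contacts by residue.
3. Calculate pairwise Jaccard distances as 1 − (shared contacts / contacts present in either complex). Cluster with a cutoff of about 0.6.
4. Screen the top scorer of each cluster, including clusters of one. Dock every compound three times and keep its best score. If you can afford it, screen all members of small clusters, since a runner-up sometimes does better.
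5. Screen the starting crystal identically. This reveals refinements that look convincing but have made things worse.
6. Compare recovery of actives overall, and by chemical family within the top 1%, 5% and 10%.

This usually yields a model better than the crystal, and it works better than choosing on score alone. It isn't established that it also beats a filter that admits only crystal-like poses, so test any such filter before relying on it.

To do so, screen the crystal, a few passing models and the same number of failing cluster representatives. Split both actives and decoys in half. Choose each group's winner on one half and compare winners on the other, which guards against a lucky pick. Estimate noise by repeatedly resampling those held-out compounds with replacement.

If the crystal wins, screen with it. Otherwise, keep the filter when passing models win or tie. When a failing model wins by more than the noise, remove the filter and turn first to the cluster representatives.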